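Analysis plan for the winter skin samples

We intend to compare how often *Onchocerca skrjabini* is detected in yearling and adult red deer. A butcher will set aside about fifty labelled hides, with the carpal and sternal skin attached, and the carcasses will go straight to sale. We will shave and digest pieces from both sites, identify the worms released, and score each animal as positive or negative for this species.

The target, *O. skrjabini*, forms no nodules and is recovered from the skin itself. Working from hides misleads when a red deer survey asks which nodule-forming species are present, because *O. jakutensis* nodules leave with the skin while those of *O. flexuosa* remain on the body, a division observed though not counted. Our question involves neither species, and the tissue we need arrives with the hide. We will therefore digest the skin pieces as planned and compare the proportions positive in the two age classes with Fisher's exact test.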